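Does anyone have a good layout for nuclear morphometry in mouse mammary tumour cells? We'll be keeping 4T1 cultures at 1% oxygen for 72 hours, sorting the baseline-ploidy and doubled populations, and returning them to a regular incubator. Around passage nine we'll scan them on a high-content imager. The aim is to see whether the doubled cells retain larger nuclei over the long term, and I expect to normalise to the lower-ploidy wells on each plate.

Normalise to lower-ploidy cells that have never been in low oxygen, carried through the same number of passages.

Here is the reason. When SK-ES-1 Ewing sarcoma cells are sorted after a day at 0.1% oxygen, the diploids initially have normal nuclei. Give them 6–10 passages in air and their nuclei are enlarged, much like those of their tetraploid siblings. Diploids without that exposure don't budge. The cause hasn't been identified, and it isn't established for mouse cells or your milder treatment, so build in the check. If it happens in 4T1, your layout could suggest that the doubled nuclei had shrunk back when the comparison nuclei had actually grown.

1. Sort both populations from a hypoxic culture and from an untreated one. Use FUCCI or a similar reporter with your DNA stain, because baseline cells in G2/M overlap with doubled cells in G1.
2. Scan all four fractions right after sorting, with parental cells on the plate, and record nuclear area.
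3. Repeat that scan at passage nine, and make sure the untreated baseline cells have kept their size.
4. Plot each fraction against its own first scan. That tells you who moved, which a final ratio cannot.
5. If the exposed baseline cells have bigger nuclei, run a DNA content profile. Area alone won't tell you their ploidy.

Look at the untreated doubled cells before concluding that genome doubling explains anything by itself, since your main comparison now differs in oxygen history too. If you later need exposed cells at their original ploidy, working immediately after the sort is worth trying. Confirm their ploidy at use, though, because they could change during a lengthy assay.

Let the second scan settle things. If neither baseline population has changed, carry on with the untreated reference. If both have, look into your culture conditions, gates and imager. If only the exposed one has enlarged, report that as a finding and take it out of your control wells.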